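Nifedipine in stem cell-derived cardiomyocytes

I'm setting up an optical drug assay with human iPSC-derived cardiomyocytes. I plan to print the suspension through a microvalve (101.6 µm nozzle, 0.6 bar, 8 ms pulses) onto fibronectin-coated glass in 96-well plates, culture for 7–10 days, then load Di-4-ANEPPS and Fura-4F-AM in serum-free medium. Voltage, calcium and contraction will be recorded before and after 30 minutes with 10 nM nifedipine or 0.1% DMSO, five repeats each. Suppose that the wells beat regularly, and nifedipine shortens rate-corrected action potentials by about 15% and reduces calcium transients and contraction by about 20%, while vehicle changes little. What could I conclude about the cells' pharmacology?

Nifedipine blocks L-type calcium channels, which sustain the action potential plateau and trigger calcium release. Partial block should therefore shorten the action potential, reduce the calcium transient and weaken contraction. All three proposed changes fit, and their size is reasonable at 10 nM.

Printing could conceivably injure the cells and alter this response. However, 0.6 bar is a modest pressure, the nozzle is several cell diameters wide, and exposure to shear is brief. Such injury mainly causes early cell loss or transient membrane damage, whereas these recordings follow 7–10 days of recovery and come from regularly beating wells. Each well is also its own baseline. To explain the result, damage would have to produce a coordinated change after nifedipine but not after DMSO, which is implausible. A subtle shift in potency remains possible, but would matter only for a claim of equivalence to pipetted cells.

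Dye toxicity, bleaching or rundown in serum-free medium could also reduce the signals over 30 minutes. These would affect the identically recorded vehicle wells, which change little. Imperfect rate correction might alter the exact shortening if beating accelerates, but would not readily explain the whole pattern.

The supported conclusion is that the printed cardiomyocytes have functional, dihydropyridine-sensitive L-type calcium channels that contribute to action potential duration and excitation–contraction coupling, and that the assay detects their partial block at 10 nM. The single concentration does not establish an IC50, adult-like maturity or normal responses to other drug classes.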